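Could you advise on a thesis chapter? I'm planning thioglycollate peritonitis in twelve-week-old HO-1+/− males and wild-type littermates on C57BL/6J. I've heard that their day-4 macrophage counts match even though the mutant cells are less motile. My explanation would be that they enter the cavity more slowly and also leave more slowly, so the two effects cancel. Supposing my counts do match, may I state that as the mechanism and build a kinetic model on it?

You may propose it, but you can't state it or fix it as a premise of your model. The counts do match in this line, the macrophages do migrate less in transwells, and blood monocytes move less toward MCP-1. Cancellation remains unproven, though. Thioglycollate might just recruit so powerfully that a partial defect makes no difference.

Here is my plan. Four days after 1 mL of 4% thioglycollate, give each genotype 1.25 µg LPS in 250 µL or PBS intraperitoneally. Lavage at four hours and compare the losses of F4/80-positive cells in a single interaction test. Expect a substantial loss in wild types and no clear loss in heterozygotes. That probably reflects slow emigration, but less adhesion or death in response to LPS could look the same, so it won't give you an exit rate.

Whichever way the counts go, test LPS-unexposed macrophages in an 18-hour transwell, with and without 10 ng/mL MCP-1. Build the chapter on those measurements, and put cancellation in the discussion as a hypothesis.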